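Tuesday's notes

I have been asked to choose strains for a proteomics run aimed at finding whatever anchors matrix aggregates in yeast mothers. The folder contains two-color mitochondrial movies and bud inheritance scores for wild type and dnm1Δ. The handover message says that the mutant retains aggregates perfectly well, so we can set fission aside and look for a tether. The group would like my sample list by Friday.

I cannot set fission aside yet. Cells lacking only Dnm1 form nets that concentrate aggregates, which could cover up a retention defect and send us hunting an unnecessary tether. Scaling by volume would miss that uneven packing.

Before choosing samples, I will delete FZO1 in the dnm1Δ strain, confirm tubules, and compare clustering and bud inheritance with wild type after a 90-minute induction. I will include dnm1Δ mgm1Δ, whose matrix is probably discontinuous, to probe remaining clustering. If clustering slows and inheritance rises, fission and fusion belong back in our hypothesis.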